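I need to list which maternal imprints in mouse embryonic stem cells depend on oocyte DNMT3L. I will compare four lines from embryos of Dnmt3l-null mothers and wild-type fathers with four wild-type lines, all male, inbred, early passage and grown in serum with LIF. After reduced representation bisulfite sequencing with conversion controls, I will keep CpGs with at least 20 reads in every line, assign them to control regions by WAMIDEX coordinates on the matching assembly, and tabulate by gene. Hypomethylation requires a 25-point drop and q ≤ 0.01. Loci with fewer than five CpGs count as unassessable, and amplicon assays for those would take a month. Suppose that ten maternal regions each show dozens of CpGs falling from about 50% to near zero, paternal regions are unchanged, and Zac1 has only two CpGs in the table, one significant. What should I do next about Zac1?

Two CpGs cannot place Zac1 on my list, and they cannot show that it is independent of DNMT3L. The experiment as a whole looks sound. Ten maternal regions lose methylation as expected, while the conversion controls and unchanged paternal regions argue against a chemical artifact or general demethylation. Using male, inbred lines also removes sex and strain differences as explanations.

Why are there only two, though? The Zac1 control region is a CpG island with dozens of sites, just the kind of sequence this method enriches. To reach my table, a site had to be sequenced deeply in every line and also fall inside a WAMIDEX interval. Could the missing sites have passed the first test and failed the second? Matching the assembly puts the intervals in the intended place, but it does not make their boundaries exact. Reduced representation reads come in short patches, so a boundary that is off by a few hundred bases could exclude dozens of good CpGs at once. That is only a possibility so far, but I already have the data to test it.

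My next step is to plot every CpG that passes the depth rule around Zac1, whatever its significance, including any gaps between listed intervals and 1–2 kb of each flank. If the fall from about 50% to near zero continues outside the annotation across replicates, I will merge or extend the intervals as far as that pattern runs and rescore all lines with unchanged cutoffs. I will give counts and scores under both definitions, since boundaries chosen after seeing the data can flatter the effect. If the gaps and flanks add nothing, Zac1 remains unassessable and the month of amplicon work is justified.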